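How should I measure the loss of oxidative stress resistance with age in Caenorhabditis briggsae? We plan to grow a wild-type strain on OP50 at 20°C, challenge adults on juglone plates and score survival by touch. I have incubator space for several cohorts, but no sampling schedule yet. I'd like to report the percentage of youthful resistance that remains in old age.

Your percentage needs a denominator, and "youthful" covers a stretch of life during which the trait may be changing quickly. If something is still improving when you take its reference value, the reference is too low, and later losses look small or even become gains. Pick the first day of adulthood for convenience, and you might report that old animals retain over 100% of their resistance when they are well past their best.

In C. elegans, acute juglone resistance can rise until about day 3 before declining, and day 12 adults can outlast day 1 adults. The cause is unsettled and other labs' results are mixed, so for C. briggsae this is only a suspicion. It is enough to make day 1 alone an unsafe baseline.

Pilot the dose first, starting around the 240 µM used for C. elegans. Then stagger cohorts so that days 1, 3, 5, 8 and 12 meet one fresh plate batch together. Record hours since the final molt, and score at least three biological replicates of twenty per age hourly. Test the same ages on paraquat and with heat, which needs no uptake, and treat any reversal confined to juglone as specific to that assay. Use each assay's observed peak as its denominator.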